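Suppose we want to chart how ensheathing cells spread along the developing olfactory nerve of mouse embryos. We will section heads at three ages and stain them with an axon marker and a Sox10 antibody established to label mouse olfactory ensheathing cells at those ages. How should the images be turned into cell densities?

A cell enters a count only if it carries the label, so the count depends on how fully that label covers the population. Coverage fails in stage 48–52 Xenopus laevis nerves, where Xla.Tg(sox10:GFP)Jpsj misses the wrapping cells that vimentin reveals, although findings vary by lab and warrant a local co-stain.

Here, the antibody detects the mouse's own Sox10 and is already known to mark the desired cells at these ages. Count Sox10-positive nuclei along the labeled axons, divide by the nerve volume sampled, and compare the ages as planned.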